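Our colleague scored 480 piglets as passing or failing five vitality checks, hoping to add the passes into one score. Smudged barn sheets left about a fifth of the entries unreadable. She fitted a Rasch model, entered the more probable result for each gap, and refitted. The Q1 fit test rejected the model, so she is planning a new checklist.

The checklist may be sound. Entering the more probable result turns a smooth probability into a step, making filled entries fixed functions of the others. Refitting does not absorb that, so Q1 can reject a true model much or most of the time, even when smudges fall randomly. She should restore the gaps and fit the readable entries by marginal maximum likelihood. If she needs a full table, she should draw each missing pass at random with its Rasch probability. Either route keeps false rejections much nearer the nominal level.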